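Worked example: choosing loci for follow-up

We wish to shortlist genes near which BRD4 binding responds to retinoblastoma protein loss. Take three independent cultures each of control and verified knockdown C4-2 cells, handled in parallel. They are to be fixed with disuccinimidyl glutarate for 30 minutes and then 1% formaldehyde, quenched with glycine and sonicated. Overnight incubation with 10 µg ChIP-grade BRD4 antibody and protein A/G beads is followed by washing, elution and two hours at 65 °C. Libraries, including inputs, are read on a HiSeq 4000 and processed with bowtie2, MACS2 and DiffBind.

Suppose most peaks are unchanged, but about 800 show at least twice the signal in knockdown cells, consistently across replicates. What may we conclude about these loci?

My first thought is whether uneven immunoprecipitation or sequencing quality could manufacture these gains. A poor pull-down in the controls would make knockdown peaks look stronger, but it would affect peaks broadly and would probably vary between cultures. To explain this result, it would have to depress the same 800 sites at least twofold in every control while sparing most others. With parallel handling, that seems unlikely. Limited depth could hide weak sites, but that would make my list incomplete without invalidating it. Similar fractions of reads in peaks across the libraries would confirm this.

I also wonder about normalisation, since without a spike-in I am measuring relative occupancy. For these gains to be illusory, BRD4 would have to fall by about half almost everywhere else while holding steady here. Nothing suggests that, and even then these loci would be responding differently from the rest of the genome. The large unchanged majority gives me a reasonable baseline.

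I would conclude that these roughly 800 loci reproducibly gain BRD4 occupancy, relative to the other bound sites, after RB knockdown in C4-2 cells, and that they make a sound shortlist. I would rank them by adjusted significance, fold change and signal strength, assign nearby genes as candidates, and take the best into ChIP-qPCR and expression measurements. Whether RB acts directly at these sites, and whether the neighbouring genes change their transcription, are questions for that follow-up.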